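When a supporting ingredient greatly outnumbers the molecules under study, its minor chemistry can have major consequences.

Detergent, for example, keeps membrane proteins dissolved. It can also detach one of the sulfur atoms that grip a protein's heme, possibly by pulling subunits apart, so that the normal protein's spectrum resembles that of a mutant.

Tris buffer is there to steady the pH. Yet in Tris, the protein CarH loses its highly reduced vitamin B12 sooner than in phosphate, possibly through direct reaction. Replicates agree, but all understate how long the protein can protect it.

Exercise.

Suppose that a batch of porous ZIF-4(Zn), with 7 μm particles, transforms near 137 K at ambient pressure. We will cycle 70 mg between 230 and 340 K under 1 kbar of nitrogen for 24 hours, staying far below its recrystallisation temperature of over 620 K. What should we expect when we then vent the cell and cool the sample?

Solution. One abundant substance bathes the sample throughout, so even slight interactions with it may count. Nitrogen, which enters the pores, could change the structure as the detergent does, and shorten its survival as Tris does. Relying on a stability limit from other surroundings would leave us looking for the original peak and finding little.

The direction and persistence have to be learned from ZIF-4 itself. Expect a peak near 190 K, probably because retained gas favours the contracted phase, with roughly a tenth of the original entropy change. Around two fifths of the powder becomes a dense, inactive polymorph, which evacuation is unlikely to reverse.

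Handle it as a new material. Scan widely to find its transition, and measure phase fractions by diffraction above and below it. Subtract the dense and untransformed fractions from one, and divide the entropy change by the remainder, reporting the uncorrected value too.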